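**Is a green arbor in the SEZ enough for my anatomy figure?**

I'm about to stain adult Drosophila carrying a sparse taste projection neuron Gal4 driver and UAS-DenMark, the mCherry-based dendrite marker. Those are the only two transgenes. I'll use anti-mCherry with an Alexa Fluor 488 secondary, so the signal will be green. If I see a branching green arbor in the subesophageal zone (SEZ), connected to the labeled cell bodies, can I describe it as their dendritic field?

Yes, call it their dendritic field and make the figure as planned.

The green SEZ staining that calls for caution comes with the third-chromosome stock carrying both UAS-DenMark and UAS-synaptotagmin-eGFP. In adult flies, that stock gives it with different taste projection neuron drivers, whether the targeted cells have dendrites or axon endings in the region. People who want to infer dendritic output from it need brains lacking Gal4 for comparison, followed by membrane labeling and an independent marker of release sites.

Your flies contain no synaptotagmin-eGFP, so however that staining arises, it cannot be what you are seeing. Your green is simply the dye on the antibody detecting DenMark. You are also asking where the dendrites lie, which is the job DenMark was made for.

Take your normal confocal stack, follow the arbor from the cell bodies, and outline its extent within the SEZ. State in the legend that DenMark is shown in green, and label the arbor as dendritic.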